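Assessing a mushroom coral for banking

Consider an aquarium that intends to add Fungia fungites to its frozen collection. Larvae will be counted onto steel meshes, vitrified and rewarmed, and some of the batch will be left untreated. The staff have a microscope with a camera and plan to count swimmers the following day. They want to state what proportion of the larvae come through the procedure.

Compare the swimmers' volumes with those of untreated siblings of equal age. Mesh-vitrified Lobactis scutaria swim normally at roughly a third to a half of normal volume, probably because they fragment, so counts may include one larva repeatedly. Fungia fungites appears to yield small swimmers too.

At 24 hours, count normally shaped, directional swimmers. Photograph both groups with a stage micrometer, fit ellipses, and calculate V = (4/3)πb²c from the half-major axis b and half-minor axis c. Compare histograms and medians. Unless volumes match, state the outcome as swimmers recovered per larva loaded, together with relative volume.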